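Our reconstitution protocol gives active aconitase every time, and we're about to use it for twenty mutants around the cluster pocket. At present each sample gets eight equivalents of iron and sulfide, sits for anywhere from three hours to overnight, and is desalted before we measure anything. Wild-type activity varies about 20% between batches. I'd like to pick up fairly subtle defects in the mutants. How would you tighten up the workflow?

Fix the incubation time first, then measure cluster content in every sample, since variable loading is the likeliest source of your scatter.

1. Run one time course with wild type and two mutants, sampling at 1, 3, 6 and 16 hours at a fixed temperature. Adopt the shortest time on the plateau for all three.

2. Keep eight equivalents, but standardize protein concentration, say 50 µM with 5 mM DTT. Make iron and sulfide stocks fresh and add them slowly.

3. Spin and desalt anaerobically, then remeasure protein, iron and the UV-visible spectrum. Keep the delay before assay constant, because aconitase readily loses its fourth iron.

4. Work in randomized batches of four or five mutants, each with its own wild type. Assay in triplicate at saturating and below-Km substrate concentrations.

5. Report activity relative to that wild type, both per protein and per iron, to help separate loading from catalytic defects. Adventitious iron makes the latter approximate.

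6. Confirm hits with at least three independent preps. If scatter stays near 20%, three will only reliably reveal large defects.

Before starting, reconstitute one wild-type prep on three days to learn your new noise level. If a mutant looks weak, reassay after adding ferrous iron and DTT, since recovery points to a labile cluster. Reconstitution may also hide weak cluster binding, so take a spectrum of each prep straight after purification, with matched air exposure, and compare its A410/A280 with wild type.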